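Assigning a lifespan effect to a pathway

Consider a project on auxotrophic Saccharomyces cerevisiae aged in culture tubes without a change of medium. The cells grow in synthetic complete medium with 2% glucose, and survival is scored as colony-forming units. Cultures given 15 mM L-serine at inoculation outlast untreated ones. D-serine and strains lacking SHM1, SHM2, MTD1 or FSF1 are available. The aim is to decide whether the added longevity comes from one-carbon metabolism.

The obvious test is to add 15 mM D-serine and expect nothing. It will probably give an intermediate curve instead. D-serine matches untreated cultures at 5 mM, but provides a roughly constant benefit across 10–30 mM, below the rising benefit of L-serine. Its unknown mechanism might also operate with concentrated L-serine, so the question must be answered one dose at a time.

First, age replicate cultures with each isomer at 5, 10, 15 and 30 mM, together with untreated cultures. This series matters more than any later step.

Second, obtain mean lifespans and form three contrasts per dose, each with a confidence interval:

Total benefit = L − untreated
Activity of the control = D − untreated
Stereospecific advantage = L − D

Third, offer D-serine to a serine biosynthesis mutant in dropout medium. No growth is expected even at 30 mM. This establishes that it cannot serve as the nutrient, although it may still be degraded or act in other ways.

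Fourth, assay both pH and acetic acid, since L-serine can moderate acidification without lowering the acid's concentration. At 10 mM, D-serine lengthens life with pH unaltered, so a negative result here is no proof of inactivity either.

Fifth, test the deletions where only L-serine is effective, and then move upward. At 5 mM, the benefit requires SHM1, SHM2, MTD1 and the putative mitochondrial serine transporter FSF1. The need for FSF1 is partial at 10 mM and largely hidden at 30 mM. Give each mutant its own untreated baseline, because some are already long-lived, and use glucose restriction to confirm that its lifespan can still increase.

Support for the D-serine pattern is confined to one strain and medium, and it does not supply transferable survival times. Redetermine the threshold for other strains, amino acids or media, including buffered cultures and cells moved to water. Assessing osmotic effects requires an osmolarity-matched control.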